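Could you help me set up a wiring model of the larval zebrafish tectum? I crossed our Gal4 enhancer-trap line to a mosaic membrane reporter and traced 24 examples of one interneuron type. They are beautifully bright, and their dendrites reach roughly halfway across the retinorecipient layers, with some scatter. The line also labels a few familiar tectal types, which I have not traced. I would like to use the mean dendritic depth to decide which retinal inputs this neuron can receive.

All 24 cells share one driver. A driver can apparently stunt the arbors it labels, and bright, repeated examples would preserve that error. The evidence comes from one fly line, so check whether it applies here.

Trace your familiar types and compare their depths with those in other lines. Shortening across several types implicates yours. Then label the target with an unrelated driver, keeping reporter, age and protocol constant, and identify it by soma and axon. Use the depth confirmed there. Until then, model both half and full depth, since truncation would hide real inputs.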